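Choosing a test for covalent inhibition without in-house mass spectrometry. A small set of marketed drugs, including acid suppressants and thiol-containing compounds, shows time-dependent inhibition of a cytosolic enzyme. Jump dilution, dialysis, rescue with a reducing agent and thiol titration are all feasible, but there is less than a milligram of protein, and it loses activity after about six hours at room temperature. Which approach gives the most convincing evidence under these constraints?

I'd use jump dilution, diluting into buffer with and without a reducing agent. It takes micrograms of protein, fits within two hours, and tests both whether inhibition persists and whether reduction reverses it.

Preincubate enzyme at 100 times its assay concentration with drug at about ten times its IC50 for 30 minutes, using an IC50 measured after the same preincubation. Remove any storage reductant first. Dilute 100-fold into saturating substrate, with or without 5 mM DTT, and follow activity for 30 to 60 minutes. Include matched vehicle controls and enzyme given only the final diluted drug concentration. Keep the stock on ice, and check that DTT doesn't disturb the readout.

A rapidly reversible inhibitor should give about 90% activity immediately, while gradual recovery suggests slow dissociation or a reversible covalent bond. Persistent inhibition that DTT relieves points to a disulfide or reversible cysteine oxidation, plausible for both acid-activated proton pump inhibitors and thiol drugs. Persistence in both arms suggests a stable adduct, very tight binding or enzyme damage. At neutral pH without acid activation, omeprazole-type drugs can form cysteine adducts that resist DTT, probably thioethers, so failed rescue doesn't rule out cysteine modification. Thiol drugs can also generate peroxide or bind catalytic metals, so repeat those hits with catalase and, if relevant, metal added back. Make solutions fresh and hold pH constant, since proton pump inhibitors activate faster in acid and their pH history may determine the linkage.

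For the best hits, measure inactivation rates at five or six concentrations to estimate kinact/KI, and test whether substrate protects. Dialysis at 4 °C is worthwhile only if you need to detect very slow recovery and the enzyme survives overnight; spin desalting removes free drug much faster. I'd skip thiol titration, which consumes protein and suffers interference from thiol drugs.

These results would support the wording "consistent with covalent modification". To distinguish an adduct from oxidation directly, freeze 10 to 20 µg each of treated and control enzyme, desalted and without reductant, for intact mass analysis at an outside facility.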